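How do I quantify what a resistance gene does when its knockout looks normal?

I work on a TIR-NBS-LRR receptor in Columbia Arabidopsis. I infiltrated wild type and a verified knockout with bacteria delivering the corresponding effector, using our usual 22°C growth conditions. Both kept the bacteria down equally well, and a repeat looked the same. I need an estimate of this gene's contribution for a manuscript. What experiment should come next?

**Best answer**

Most people would assume redundancy and start crossing in a knockout of the nearest paralog. Before spending months on that, repeat your assay two degrees warmer.

A backup can be more heat-sensitive than the receptor it covers for. With RPS4 in Columbia, a knockout can look normal at 22°C and be completely susceptible at 24°C, where wild type still resists. Part of the cover comes from Columbia's SNC1. Don't jump to 28°C, though, because you can lose wild-type resistance too.

1. Grow and infect one set at 22°C and another at 24°C, back to back if you only have one chamber. For RPS4 itself, make 24°C your main condition.

2. Put a temperature logger level with the leaves, and match everything else between sets. Use four-week-old plants, eight hours of light at 90–140 µmol photons/m²/s and 70% humidity.

3. Give both genotypes an empty-vector treatment as well as the effector strain. Infiltrate at 5×10⁴ CFU/mL and take counts on days 0, 2 and 4.

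4. Work out how far the effector lowers the mean log10 count relative to empty vector. That drop is protection. The wild-type drop minus the knockout drop is your gene's nonredundant contribution at that temperature.

5. If both drops are large and equal, nudge the temperature up again. If wild type shows no drop, you overshot or the assay failed. If empty-vector bacteria struggle in the mutant, its basal defense is raised. Independently repeat any difference you find.

6. Then look for the backup, testing wild type, both single mutants and the double at both temperatures. Consider SNC1 alongside paralogs.

Treat 24°C as something to check in your own chamber. It rests on one lab's work with RPS4, other labs' results are mixed, and some backups withstand warming. Whatever you find, give the temperature and accession in the manuscript.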